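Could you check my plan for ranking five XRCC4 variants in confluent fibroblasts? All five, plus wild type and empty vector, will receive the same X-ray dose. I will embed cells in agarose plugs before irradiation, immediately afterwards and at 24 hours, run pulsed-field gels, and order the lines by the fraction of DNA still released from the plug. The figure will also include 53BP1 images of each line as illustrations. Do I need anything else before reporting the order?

Your design already supports a ranking. I would ask for another assay if the order depended on foci, or if foci decided which lines reached the gel. Foci can fade while DNA is still broken. In quiescent cells recovering from camptothecin, TDP1 H263A looks much less defective than H493R by 53BP1 staining, yet worse by neutral comet at double the dose.

You, however, will measure broken DNA physically in every line. Pulsed-field gels supply the evidence that comets would otherwise be brought in to provide.

For each lane, divide the signal that enters the gel by the total in the lane and plug. Subtract that line's unirradiated value, then express the 24-hour result as a fraction of the result immediately after irradiation. Choose a dose within the range where release rises with damage, and repeat with independent cultures. Pick representative foci images, even if a line with poor rejoining happens to look clean.

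Go ahead without comets, and report the five variants in the order the gels give.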